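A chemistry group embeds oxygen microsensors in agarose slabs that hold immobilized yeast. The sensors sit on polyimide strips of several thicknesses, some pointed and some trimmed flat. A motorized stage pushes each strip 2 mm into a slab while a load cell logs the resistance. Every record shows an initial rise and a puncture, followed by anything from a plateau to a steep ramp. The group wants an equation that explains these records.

Begin with what resists the stage travel x. Before puncture, the surface deforms, so F ≈ Ki·x, where Ki is the initial slope. Afterward, the load cell reads a sum:

F ≈ F(cutting) + F(compression) + F(friction).

A straight crack advances with the tip, keeping the first two terms nearly constant. With conical cracks, gel is compressed ahead, so the second term grows. The third can grow with buried length in either case. The later slope is therefore approximately

Ke ≈ K(compression) + K(friction).

Cones can raise Ke by a factor of tens or more, and friction can multiply force several times. Fitting one line cannot separate two unknowns, which leads to this procedure.

First, anticipate the compression term from tip angle and initial contact length, meaning thickness for a point and the larger cross-sectional dimension for a flat end. Expect straight cracks at 15–45° and 25 µm, and cones from flat ends. Either can occur near 60° at 25 µm, or 20° at 75 µm.

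Second, since geometry cannot fix the sum, make full-depth pilots that include the bluntest strip, and size the load cell well above the maximum.

Third, calculate φ = Ke/Ki for each insertion, noting any change midway, and group like records before averaging. Straight cracks typically fall below about 0.3, but either term can lift φ higher.

Fourth, and crucially, observe the cracking independently. Film with DiI at 2 mg/mL in ethanol, allowing seconds for it to enter cracks. Compression absorbs travel, so cones also leave the tip much shallower than the stage indicates.

Fifth, test the other unknown by withdrawing the strip. A substantial pull implies friction or adhesion. Alternatively, compare lubricated and bare strips, filming both in case the mode changes.

Evidence across laboratories is mixed, and yeast-laden gel is an extrapolation, so test these boundaries against your own images.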